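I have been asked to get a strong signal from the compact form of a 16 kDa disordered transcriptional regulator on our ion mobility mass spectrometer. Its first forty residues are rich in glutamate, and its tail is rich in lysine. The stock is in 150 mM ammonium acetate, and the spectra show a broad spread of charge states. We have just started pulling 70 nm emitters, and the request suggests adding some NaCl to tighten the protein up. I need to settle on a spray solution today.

Gently sprayed ions keep a memory of how open the chain was in solution, with more open chains giving higher charges and larger collision cross sections (CCS). My protein's acidic head can attract its basic tail, and dissolved ions will screen that attraction. NaCl should therefore cost me compact ions, because sodium adducts do too little to offset the expansion.

Ammonium acetate screens as well, so leaving out NaCl is not enough. Ionic strength is I = ½Σcᵢzᵢ², summed over each ion's concentration and charge, which puts my stock at 150 mM already. I will exchange it into 20 mM ammonium acetate and add nothing.

This expectation rests on limited evidence, so I will spray both solutions in replicate with the same emitter size and soft source settings. For every charge state, I will scale the CCS distribution to unit area and multiply by its share of the total intensity. Summing these gives the overall mean and compact fraction. Then I will pick an intense, low-charge ion whose mobility confirms that it is compact.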